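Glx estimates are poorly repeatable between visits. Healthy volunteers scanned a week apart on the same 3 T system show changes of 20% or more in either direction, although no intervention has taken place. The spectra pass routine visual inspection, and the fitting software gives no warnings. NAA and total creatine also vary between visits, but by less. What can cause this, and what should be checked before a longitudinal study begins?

Changes this large are most likely measurement error, since good short-TE Glx usually repeats to within about 5 to 10%. Glx overlaps macromolecules and the baseline, so its fit can be unstable without triggering warnings.

Start with the existing data by fitting odd and even transients separately, keeping any editing cycles intact. If the halves disagree as much as the visits do, noise or fitting is responsible. Use a basis matched to the sequence, include macromolecules, constrain the baseline and add averages. If Glx comes from MEGA-PRESS or HERMES, add a dedicated PRESS or semi-LASER scan at TE around 30 ms, with 64 to 128 transients.

If the halves agree, compare voxel overlap, grey matter fraction, linewidth and frequency drift between visits. Automated placement, tissue correction, consistent shimming and scanning before fMRI or diffusion address these. If NAA and creatine move in step with Glx, check the water reference and see whether creatine ratios are steadier. Physiology probably contributes less, but keep time of day consistent.

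Before launching, scan about ten volunteers twice without moving, again after repositioning, and a week later. This separates fitting, placement and day-to-day variation. Power the study on the resulting within-person SD, remembering that an individual change must exceed about 2.8 times that value to be convincing. If repeatability stays poor, enlarge the voxel or average two acquisitions per visit.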